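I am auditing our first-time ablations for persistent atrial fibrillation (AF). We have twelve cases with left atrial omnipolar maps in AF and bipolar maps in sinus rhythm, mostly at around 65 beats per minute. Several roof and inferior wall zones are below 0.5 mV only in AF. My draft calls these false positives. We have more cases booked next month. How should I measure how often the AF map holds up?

Give your upcoming patients two paced bipolar maps, at 600 ms and then 250 ms, and relabel the existing false positives as indeterminate. Sinus rhythm is far slower than AF, so your comparison never tested whether those areas lose voltage at speed. I would expect most to do so.

Make both maps after cardioversion and before ablation, pacing the proximal coronary sinus with the same mapping catheter and settings. Match the AF map's density, discard beats without 1:1 capture, and break off if the patient becomes hypotensive. Anyone who cannot manage 250 ms belongs in a separate analysis.

Compare points no more than 3 mm apart on the surface, at your existing cutoff. Tabulate zones as fixed when the slow map confirms them, functional when only the fast map does, and unconfirmed when neither does. Your answer is fixed plus functional, divided by all zones tested at both rates.

The evidence is still narrow, so try a second pacing site to check direction dependence. Whether ablating functional zones helps remains untested.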